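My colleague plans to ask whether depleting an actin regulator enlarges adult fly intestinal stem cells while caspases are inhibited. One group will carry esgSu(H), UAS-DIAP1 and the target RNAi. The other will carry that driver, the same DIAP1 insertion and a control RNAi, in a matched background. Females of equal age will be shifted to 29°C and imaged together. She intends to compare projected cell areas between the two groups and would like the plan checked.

Compare the areas directly, as she proposes. The two groups are the right ones for her question.

Experiments like this run into trouble when cells carrying a knockdown and DIAP1 are judged against controls that lack DIAP1. Expressed alone, the inhibitor enlarges adult fly intestinal stem cells, an effect known for one line with this driver. An increase over ordinary controls could then come from the DIAP1 line and be wrongly credited to the knockdown.

Her control flies, however, express the same DIAP1 insertion from the same driver in a matched background. They already provide the DIAP1-only baseline. Whatever that line does to cell size is represented in the reference group, and the only difference between the genotypes is which RNAi they express.

If the target RNAi cells are larger than the control RNAi cells, she can conclude that the knockdown enlarges them in the presence of DIAP1. That claim requires no further genotype. The plan is approved as written, and she can set up both crosses.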